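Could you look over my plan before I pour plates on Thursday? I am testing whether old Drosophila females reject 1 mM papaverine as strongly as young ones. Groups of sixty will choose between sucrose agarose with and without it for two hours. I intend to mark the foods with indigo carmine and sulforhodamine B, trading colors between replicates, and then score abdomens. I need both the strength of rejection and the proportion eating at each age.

Your counts arise from whatever dye is still visible at scoring, and papaverine food can gradually lose its indigo carmine color. Flies eating it may appear empty, or simply red if they ate both foods, so rejection looks stronger and feeding rarer.

Skip the color trade. At both ages, use sulforhodamine B (0.5 mg/mL) with papaverine and indigo carmine (0.25 mg/mL) in plain sucrose throughout. Test color preference separately without the drug. The effect's size is unknown, but you can look for it by holding blue food with and without papaverine through your full schedule.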